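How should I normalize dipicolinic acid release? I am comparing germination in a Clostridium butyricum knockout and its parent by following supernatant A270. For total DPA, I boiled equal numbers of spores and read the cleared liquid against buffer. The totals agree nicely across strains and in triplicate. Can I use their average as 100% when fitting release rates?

That denominator could make a knockout with no DPA to release look like one that cannot release it. Such spores can shed enough other absorbing material to match the parent, and triplicates simply repeat the bias.

For each batch, hold matched aliquots for an hour, one boiling and one at 37°C. Pellet them and calculate ΔA270 = boiled − unboiled. Then assay both liquids with terbium against DPA standards, exciting at 270 nm and reading at 545 nm. Normalize each batch to its own confirmed total, and skip the fit if that total is negligible.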